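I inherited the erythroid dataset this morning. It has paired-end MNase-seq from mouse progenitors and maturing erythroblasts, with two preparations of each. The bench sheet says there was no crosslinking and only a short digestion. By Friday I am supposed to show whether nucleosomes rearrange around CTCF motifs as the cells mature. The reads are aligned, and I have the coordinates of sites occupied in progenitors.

My usual filter could pass CTCF off as a nucleosome, because its occupied sites can give 122–137 bp fragments. I'll plot those alone and use 162–188 bp for the flanks, giving up the 147 bp class for cleaner separation. Not every lab sees this pattern, so I'll first inspect length versus motif distance in progenitors. If the centre fades, can I say CTCF left? I can't yet, since fragile nucleosomes might contribute. I'll request CTCF ChIP for both stages and H3 ChIP from short and extended digests.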